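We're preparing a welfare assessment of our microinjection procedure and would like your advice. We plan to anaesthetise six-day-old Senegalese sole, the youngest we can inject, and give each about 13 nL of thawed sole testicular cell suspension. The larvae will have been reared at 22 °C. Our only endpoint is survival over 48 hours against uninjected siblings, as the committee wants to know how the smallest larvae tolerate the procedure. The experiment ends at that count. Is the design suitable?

The usual approach is to take the youngest injectable larvae, and its flaw appears when you want donor cells to persist. Sole injected on day 6 are less than half as likely to carry labelled cells three weeks later as those injected when metamorphosis begins, around day 10 at 22 °C. Your experiment, however, stops at a survival count, and the smallest larvae are the very animals you have been asked about. Day 6 is right for it.

Allocate siblings at random to injected and uninjected groups, spread across replicate tanks at equal density. Anaesthetise those to be injected for one minute in 75 mg/L MS-222 in seawater, and deliver the 13 nL intraperitoneally through a 40–60 µm needle opening. Keep both groups under the same conditions and remove and record any dead larvae.

At 48 hours, divide the number alive in each tank by the number stocked. Report the difference between groups, with its confidence interval, as the effect of the whole procedure. Go ahead with the six-day-old larvae as planned.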